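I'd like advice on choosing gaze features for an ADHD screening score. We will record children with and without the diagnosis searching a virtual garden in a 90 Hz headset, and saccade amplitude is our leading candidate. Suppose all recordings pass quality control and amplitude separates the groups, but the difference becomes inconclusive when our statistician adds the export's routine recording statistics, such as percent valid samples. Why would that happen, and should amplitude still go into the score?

That does happen in this setting when one group loses more samples, even if most recordings lack only about 1% or less. Passing quality control leaves diagnosis and tracking quality linked.

The mechanism is unsettled. Gaps might split or delete long saccades, making the less well tracked children's movements look smaller. Or restless children might both make smaller saccades and lose more data, so that adjustment removes some real difference. Either would produce your result, so it would not establish an artifact.

Before selecting features, compare the groups' loss in the garden task. If it differs, estimate each gaze feature's group difference with and without continuous percent invalid samples, even if you attribute the loss to ADHD. Report both estimates and confidence intervals, treating adjustment as a sensitivity check that has yet to be shown more accurate. Include fixation duration, whose group difference survives adjustment in this kind of search.

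Advance features with stable differences to validation of the score. If amplitude behaves as you suppose, record it as inseparable from tracking quality in these data, and hold it back until you can assess it with comparable loss in both groups.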